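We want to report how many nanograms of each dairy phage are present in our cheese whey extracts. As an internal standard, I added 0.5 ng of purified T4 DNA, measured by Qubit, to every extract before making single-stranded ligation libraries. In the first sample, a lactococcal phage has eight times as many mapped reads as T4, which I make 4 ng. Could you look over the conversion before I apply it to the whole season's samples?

Qubit appears to register only about a third of T4 DNA, probably because its glucosylated hydroxymethylcytosines interfere with the dye. Single-stranded ligation captures this DNA reasonably well, so a small spike draws around two to three and a half times the reads its label implies. Dividing by those reads makes every target look too scarce. Heavy loss of the spike would be the worry with multiple displacement amplification.

Recalibrate the standard first. Measure thoroughly purified T4 stock and an unmodified control by both absorbance and Qubit, remembering that RNA and free nucleotides raise absorbance. Calculate k as T4's absorbance-to-Qubit concentration ratio divided by the control's ratio. Then use:

Target mass = (target reads / T4 reads) × k × nominal spike mass.

With a provisional k of 3, your estimate becomes 8 × 3 × 0.5 = 12 ng.

Report this as approximate. Any remaining library penalty against T4 would make it too high, perhaps by twofold. You can check by adding an unmodified second standard to a few extracts.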